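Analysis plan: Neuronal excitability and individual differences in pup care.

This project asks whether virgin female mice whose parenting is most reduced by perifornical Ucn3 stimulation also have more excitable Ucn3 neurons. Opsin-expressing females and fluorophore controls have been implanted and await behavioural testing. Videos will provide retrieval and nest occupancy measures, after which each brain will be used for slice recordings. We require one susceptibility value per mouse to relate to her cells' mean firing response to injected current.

The association is interpretable only if testing preserves susceptibility. We will collect no initial pup baseline, because one unstimulated encounter can establish parenting that stimulation no longer overrides. Scores would then collapse towards zero and could hide a relationship with excitability. Familiarisation, retriever screening and counterbalancing are excluded for the same reason. Evidence for this order effect is limited, so any spare females will pilot both orders.

**Testing.** Females will remain pup-naive through room and tether habituation. Both groups will receive identical ON, OFF and ON sessions at one-day intervals. Two pups aged one to four days will be placed opposite the home-cage nest and removed five minutes after first snout contact, or immediately if bitten. We will record pups retrieved, latency, nest time with pups and investigation bout length. Non-retrievers will be retained with censored latencies.

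**Group effect.** We will test the group-by-session interaction, expecting controls to improve and stimulated females to decline in session three.

**Individual score.** For fraction retrieved and fraction of time in the nest with pups, we will separately calculate d = OFF − second ON. We will correct for practice using z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. The mean of the two z values is the score, with higher values indicating greater suppression.

**Checks.** This score is unvalidated and rests on one noisy contrast. Before treating it as a trait, we will confirm that controls improve, that scores vary more among stimulated females than controls, and that they agree with latency changes. Locomotion, expression and fibre placement must not explain them. We will also compare groups during OFF, since lingering suppression would shrink scores.

**Association.** If these checks pass, we will regress score on excitability among opsin females, with one observation per mouse. The score will reflect acute and cumulative stimulation together.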